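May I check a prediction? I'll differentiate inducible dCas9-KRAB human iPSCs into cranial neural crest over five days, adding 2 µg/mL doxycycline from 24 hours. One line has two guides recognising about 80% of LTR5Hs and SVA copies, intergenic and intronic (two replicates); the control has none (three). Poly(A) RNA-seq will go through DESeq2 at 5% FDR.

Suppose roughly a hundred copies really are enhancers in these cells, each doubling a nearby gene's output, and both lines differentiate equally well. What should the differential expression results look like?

If the guides reach about 80% of your hundred enhancers, roughly eighty genes stand to lose their boost. Removing a doubling halves expression, so the log2 fold change is about −1 with complete repression, and smaller with partial repression. Four days of doxycycline should let most transcripts fall.

Would KRAB sitting in introns also silence host genes directly? It represses mainly within a kilobase or two of a promoter or enhancer, and most intronic copies lie much farther from the host promoter. Polymerase generally transcribes through local H3K9me3 patches, as it does through naturally silenced repeats. A few promoter-proximal copies could be exceptions, but that shouldn't reshape the overall result.

With two replicates against three, you'll detect halving in well-expressed genes and miss some weaker ones. So I'd expect several dozen direct targets, up to roughly eighty, significantly down at log2 fold changes of about −0.5 to −1 and enriched near targeted copies. Secondary changes will go in both directions, and most genes, including most intronic hosts, should stay unchanged.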